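Fix an uncertain part of a model, and its error moves into whatever remains free. In brain blood-flow MRI, the usual model gives cerebrospinal fluid no signal. Labelled water does reach that fluid, so the fit credits its signal to adjacent grey matter and overstates the flow there.

Similarly, virologists infer how many genomes start a plant cell's infection from how often two reporter colours coincide. The colours can contribute unequally, for unknown reasons. Assuming equal shares then explains the missing coincidences by lowering the number of founders.

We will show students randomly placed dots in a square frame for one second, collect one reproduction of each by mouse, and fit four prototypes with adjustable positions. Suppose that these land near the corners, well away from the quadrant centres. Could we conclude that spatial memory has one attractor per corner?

The count, like the silent fluid or the equal shares, is an input, so the positions must absorb any attraction that it leaves out. Points drawn towards corners may each summarise several regions, and the conclusion would mistake that compromise for a discovery.

These fits can get the number too low as well as the places wrong. Report four as imposed, then estimate the full density: relay about 500 random dots from person to person for about 20 reproductions, checking that the distribution has stopped changing. Expect graded attraction towards both edges and vertices. Smooth at about 0.025 of the image width, vary that width, and attach the smoothing and exposure to any count.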